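A step that discards material can change a sample's composition as well as its size. In bacterial profiling of food by the gyrB gene, the primers also amplify a relative, parE. Deleting those reads seems tidy, but some species yield little else, and their share of the community collapses.

Similarly, marine biologists use cartridge filters to exclude large plankton, and can lose many of the minute cells they want, probably trapped deep in the fibres. In each case the final measurement faithfully describes only what got through.

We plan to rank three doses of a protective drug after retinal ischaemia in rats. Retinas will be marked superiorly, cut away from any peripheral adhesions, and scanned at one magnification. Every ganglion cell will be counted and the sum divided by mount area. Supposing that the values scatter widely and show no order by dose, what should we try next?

The cut around the adhesions is our filter, and it selectively removes low-density tissue: about 500 cells/mm² at the edge, against 1,500–3,000 further in. Heavily trimmed mounts will read high. If poorly protected eyes have more adhesions, the error will flatten the dose response, and an effective drug could be abandoned.

We cannot restore the scraps as one restores reads, or refilter the sample, but we can reuse the scans. Variable peripheral loss inflates density and depresses totals, so reanalyse a region common to all retinas before adding animals. Close the relief cuts computationally and align the masks by optic disc and superior pole. Subtract each mount's area from their union to estimate missing tissue by dose. Then rank the doses on density within the intersection, with one value per rat.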